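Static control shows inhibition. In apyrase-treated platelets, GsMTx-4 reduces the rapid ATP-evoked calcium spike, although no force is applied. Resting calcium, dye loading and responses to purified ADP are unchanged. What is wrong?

Probably nothing is wrong with the assay. The rapid ATP spike is P2X1-mediated, and GsMTx-4 at around 2.5 µM can partly inhibit it without any applied force. Apyrase keeps P2X1 from desensitising, which is why you can see the effect. Normal ADP responses argue against general platelet or dye problems.

1. Confirm with 1 to 10 µM α,β-methylene ATP, using about 1 µM NF449 as a positive control for block.
2. Exclude uneven desensitisation by matching apyrase and alternating vehicle and peptide runs. Try a second lot too, since nucleotide contamination could mimic block.
3. If inhibition persists, titrate the peptide for a concentration that spares P2X1 but still reduces your mechanical response.

If there is no such window, block P2X1 with 1 µM NF449 in both arms of the force experiment and measure what GsMTx-4 removes beyond that. This also applies in whole blood, where P2X1 stays functional and supports thrombus growth. Peptide sensitivity alone won't establish a mechanosensitive channel.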